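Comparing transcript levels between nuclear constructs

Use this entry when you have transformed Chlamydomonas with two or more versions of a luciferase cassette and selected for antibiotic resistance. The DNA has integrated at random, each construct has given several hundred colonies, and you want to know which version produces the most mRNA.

RT-qPCR on scraped plates can make different constructs look equal. Resistant colonies are often mostly non-expressers, which probably dilute the transcript toward background.

1. Pick about 160 random colonies per construct into 200 µL TAP and grow them for three days. Equal numbers keep selection fair.
2. Measure luciferase, subtract the parent's signal and divide by chlorophyll fluorescence. Record the fraction positive, because it ranges from under 5% to about 80%.
3. If few express, keep each construct's five brightest clones. This matters most, because it lifts the transcript above background. If most express for every construct, ordinary pools may do.
4. Expand and retest each clone, since expression can fade.
5. Pool equal cell numbers and prepare DNase-treated RNA. Repeat with independent transformations, as each pool is one sample.
6. Calculate 2^(−ΔΔCq) against a reference gene and the control construct. This describes top expressers, so also report the fraction positive and unselected pool activity.

Evidence for this problem is thin and labs' results differ. Check that your signal clears parental and no-reverse-transcriptase controls and tracks luciferase.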